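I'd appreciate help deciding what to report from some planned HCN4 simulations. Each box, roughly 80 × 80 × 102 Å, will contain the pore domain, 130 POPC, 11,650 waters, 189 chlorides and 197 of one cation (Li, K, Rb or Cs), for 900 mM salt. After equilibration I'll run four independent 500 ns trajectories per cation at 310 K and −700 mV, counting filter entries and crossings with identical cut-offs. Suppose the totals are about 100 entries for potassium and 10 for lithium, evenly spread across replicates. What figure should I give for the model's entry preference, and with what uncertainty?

If this ratio proved misleading despite agreeing replicates, I'd suspect something they all share, such as lithium binding to POPC and draining the solution. To explain a tenfold deficit, though, the lipids would have to remove about 177 of the 197 ions, more than one per lipid. Even a generous rough allowance of one ion per two lipids leaves two thirds free. That could contribute a factor of about 1.5, but it cannot create the preference, and the bulk density profile will show its size.

I'd also wonder whether ions flickering across the cut-off inflate the counts. With only one potassium entry per 20 ns, rapid recrossing seems unlikely to dominate, and ion identities would readily reveal it.

That leaves counting error as the main quantifiable uncertainty. The standard error of the log ratio is approximately √(1/100 + 1/10), or 0.33, giving about a factor of two either way at 95% confidence.

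I'd report a roughly tenfold entry preference for potassium over lithium, with an approximate 95% interval of 5 to 20, from rates of 50 and 5 per microsecond. I'd label it as this force field's entry ratio at nominally 900 mM and −700 mV, and report crossings separately.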